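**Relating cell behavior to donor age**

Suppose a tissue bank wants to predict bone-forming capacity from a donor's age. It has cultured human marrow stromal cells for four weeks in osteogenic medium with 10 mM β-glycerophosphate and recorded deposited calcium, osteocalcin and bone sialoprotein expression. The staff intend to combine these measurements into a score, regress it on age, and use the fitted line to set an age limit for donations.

Such a score mixes cell capacity with phosphate exposure. β-Glycerophosphate yields different amounts of phosphate across donors and feeding cycles, and phosphate moves both markers. Before fitting age, regenerate the data using 3 mM sodium phosphate at pH 7.4 instead. Determine each layer's molar calcium-to-phosphate ratio by colorimetric assays of an acid extract. Flag values well under 1.63 as probable precipitation, whatever infrared spectra show, so that poor deposits do not earn high scores. Since laboratories report mixed outcomes, first test spent medium to establish that donors receive comparable phosphate.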